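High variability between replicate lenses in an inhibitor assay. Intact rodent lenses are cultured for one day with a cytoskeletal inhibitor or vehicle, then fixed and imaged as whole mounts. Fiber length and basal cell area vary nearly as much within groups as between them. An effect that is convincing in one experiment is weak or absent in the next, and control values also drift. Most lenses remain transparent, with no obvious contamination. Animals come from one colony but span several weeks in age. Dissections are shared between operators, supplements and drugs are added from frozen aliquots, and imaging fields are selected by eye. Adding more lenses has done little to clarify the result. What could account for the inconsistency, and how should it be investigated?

The likeliest explanation is inconsistent sampling, compounded by age. Fiber length and basal area change steeply with position and lens size, so fields chosen by eye can differ more than treatments do. More lenses will not remove that bias.

Investigate in this order:

1. Test field selection on existing samples. Have two people independently remount, image and measure the same coded lenses. If their disagreement approaches the treatment effect, standardize orientation, depth and distance from the equator, and use spacers to prevent compression.
2. Plot control values against age, lens diameter, operator and date. Then restrict age to a few days and give one eye drug and the other vehicle, assigned randomly.
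3. Check dissection damage, which transparency can conceal. Preincubate for about two hours and exclude hazy or abnormally propidium iodide positive lenses before treatment. One operator should dissect both eyes.
4. Compare old and new aliquots side by side if whole experiments shift together. Drifting controls implicate supplements or medium, while a variable response also implicates the drug. Use single-use aliquots and one master mix, checking pH and osmolality. If you add FGF2, check its dose, since in mouse lenses too little deforms basal packing and 5 ng/mL or more tightens it, which could mask a drug effect. Start near 1 ng/mL and confirm against freshly fixed lenses.

Next, run about six pairs on each of three days, analyzing within-animal differences with day as a block. If controls tighten but the effect remains erratic, run a dose response with a direct readout of target inhibition, since the dose may be marginal.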